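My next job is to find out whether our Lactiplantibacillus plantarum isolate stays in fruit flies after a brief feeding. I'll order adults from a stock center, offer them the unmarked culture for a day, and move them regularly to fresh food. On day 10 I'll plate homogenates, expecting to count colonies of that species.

I need to know whose colonies those are, since flies can bring their own lactobacilli. In bought mice, low-dose nasal Staphylococcus aureus can go undetected while another strain of the same multilocus sequence type grows instead, probably a resident excluding it. That's enough to make me check flies. I'll plate some from every shipment before feeding, keep sham-fed vials, and compare genomes of random endpoint colonies with our stock, the fed culture and any background isolates. I'll call it persistence only for matches to our strain that baseline and sham flies lack.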